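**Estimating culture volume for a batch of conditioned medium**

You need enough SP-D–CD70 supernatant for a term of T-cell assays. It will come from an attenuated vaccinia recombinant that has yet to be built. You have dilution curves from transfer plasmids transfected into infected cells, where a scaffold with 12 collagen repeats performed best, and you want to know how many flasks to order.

**Problem:** These curves cannot fix either the volume or the construct. Once inserted into the genome, a collagen-containing fusion may be made so poorly that a lower-ranked, collagen-free version overtakes it, even with an identical cassette and cells. Evidence for this is narrow and supports no correction factor, so measure your own output.

**Remedy:**

1. Make two recombinants together: the leader and the best active collagen-free version, preferably with a flexible linker after its coiled coil.
2. Run replicate pilot infections of production cells with sequenced, titred stocks at equal multiplicity and harvest time.
3. Find the dilution factor giving a fixed, unsaturated response, testing retained screening medium alongside.
4. Check secretion by reducing immunoblot against a common epitope. Faint bands point to poor yield.
5. Keep the recombinant with consistently greater activity per millilitre, provided its replication matches empty vector.
6. Divide the total assay volume required by that recombinant's working dilution factor. Divide the answer by the harvest volume per flask to obtain the flask count.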